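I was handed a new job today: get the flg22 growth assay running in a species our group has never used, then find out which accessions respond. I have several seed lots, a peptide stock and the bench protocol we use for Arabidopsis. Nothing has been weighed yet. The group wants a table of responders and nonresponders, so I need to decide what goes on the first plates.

The usual approach is to copy the Arabidopsis recipe, including its 1% sucrose, but that sugar can hide a real response. In poppy, it can leave responsive cultivars looking unaffected. An Arabidopsis control would not warn me, because it responds with sugar present. I could fill my table with false negatives.

Sugar might offset the growth cost of defence, though that is untested. The poppy evidence is also thin, and does not fully separate sucrose from refreshing the medium. I therefore need a pilot in my own species.

1. I will germinate seeds for two to five days on solid Murashige and Skoog (MS) medium. Sucrose is acceptable at this stage.
2. I will transfer seedlings to 24-well plates containing 500 µL per well of liquid MS with vitamins, at pH 5.7.
3. My four groups will combine 0% or 1% sucrose with water or 5 µM flg22. All get the same MS strength, and none gets fresh medium. Arabidopsis goes alongside to verify the peptide.
4. I will grow them for five to seven days at 23–25 °C with 16 hours of light daily.
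5. I will weigh at least eight seedlings per group, then repeat the whole experiment independently.
6. Within each accession, medium and experiment, I will compute percent inhibition as 100 × (1 − mean treated weight / mean mock weight).
7. I will screen the collection in whichever medium gives healthy mocks and reproducible inhibition, even if the effect is smaller than in Arabidopsis.

Any accession difference that disappears without sugar goes into the table as medium-dependent. If an accession still shows nothing, I will check its reactive oxygen burst, using luminol on leaf discs or Amplex Red on roots, before labelling it. I will skip whole-seedling luminol and callose staining, since both can miss the response in poppy.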